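A bulk measurement includes everything that responds to it, whatever I choose to call the result. That connects both things I read today.

Silver in polymer-coated nanoparticles is estimated by burning off the polymer and weighing what is left. But borate from the synthesis can precipitate with the particles and survive the furnace, so it gets weighed as silver.

Dye attached to a preparation of virus-like particles is likewise credited to those particles. Yet cell-derived vesicles purified alongside them can carry nearly all of it. In both cases, something else survives the separation and inflates the figure.

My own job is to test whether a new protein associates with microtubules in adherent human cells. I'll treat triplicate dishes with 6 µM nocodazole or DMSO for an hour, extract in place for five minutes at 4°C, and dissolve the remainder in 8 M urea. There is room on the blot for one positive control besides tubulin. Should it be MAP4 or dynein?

What else survives my separation? Nuclei do, so they are my borate and my vesicles, and their protein will be scored as microtubule-bound. The match is imperfect, though. Borate is a fixed share of a given powder, whereas a living nucleus can recruit protein during treatment. I can't subtract a constant background.

The analogy won't tell me which proteins move, but dynein is known to. Along with dynactin, BICD2 and LIS1, it increases in the residue after nocodazole, probably because the nuclear envelope gains more than the microtubules lose. My positive control would go backwards, and I might discard sound samples.

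I'll use MAP4, require it to fall with tubulin, and avoid normalising to dynein. My candidate's band is also a net change, so a flat or stronger one won't exclude binding. I'll image it with and without drug, before and after extraction, starting with the nuclear rim if it rises.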